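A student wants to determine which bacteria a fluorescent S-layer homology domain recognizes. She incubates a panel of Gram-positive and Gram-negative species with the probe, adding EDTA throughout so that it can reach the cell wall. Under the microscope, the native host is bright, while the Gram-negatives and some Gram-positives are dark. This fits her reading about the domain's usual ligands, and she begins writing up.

**Question 1. What can she conclude about the dark species?**

They are unresolved. Besides improving access, EDTA releases lipopolysaccharide and disrupts S-layers, either of which might carry a ligand. The bright host shows that the probe works, but it cannot show that other species kept their binding sites.

**Question 2. What should she do next, and may she skip the Gram-negatives?**

She should stain untreated and EDTA-treated portions of every culture side by side, skipping none. A species without the familiar peptidoglycan-linked polysaccharide may offer another ligand, and an expected negative is the error least likely to be questioned. She should score intact cells only, using the tag alone and a mutant verified not to bind the host as controls.

**Question 3. How should she read the pairs?**

Any species specifically labeled when untreated belongs in the binding range, even if EDTA abolishes the signal. Brighter treated cells suggest previously inaccessible sites. Two dark portions justify "no detectable binding" for that strain. Evidence is too sparse to predict which species will change, so each needs its own comparison.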